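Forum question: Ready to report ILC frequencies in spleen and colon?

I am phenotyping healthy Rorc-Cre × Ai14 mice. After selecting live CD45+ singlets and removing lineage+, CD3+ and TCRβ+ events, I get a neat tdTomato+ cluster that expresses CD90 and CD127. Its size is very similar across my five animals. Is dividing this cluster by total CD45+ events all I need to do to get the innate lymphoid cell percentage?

Best answer: You need CD5 first, because anywhere from about two in five to four in five of those cells could be T cells. Ordinary αβ T cells are tomato-positive in this cross and so numerous that the few with downregulated CD3 and TCRβ can swamp ILCs. They share CD90 and CD127, and can cluster neatly in every mouse. Their CD5 stays high, however.

Repeat the stain with CD5 outside the dump, on its own fluorochrome. Plot it within your final gate, position the cutoff with a fluorescence-minus-one tube and the T cells in that sample, and count only the negatives.

Equivalently, multiply your percentage by (1 − f), where f is the CD5-positive fraction. If f were 0.75, an apparent 0.4% would become 0.1%. Measure f separately for each spleen and colon, as the evidence for typical values is slim.

Publish that plot. For confirmation, compare Trac and Trdc transcripts in both sorted fractions with αβ, γδ and non-T controls. Until you restain, report a marker-defined population that may include many T cells.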